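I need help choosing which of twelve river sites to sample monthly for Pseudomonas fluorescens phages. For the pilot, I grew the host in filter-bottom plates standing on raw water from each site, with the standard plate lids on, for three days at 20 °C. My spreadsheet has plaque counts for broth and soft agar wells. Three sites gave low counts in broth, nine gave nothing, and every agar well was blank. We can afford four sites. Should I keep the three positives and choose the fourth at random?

Do not drop any sites yet, because those zeros may come from the plates. Under a standard lid, wells can lose liquid even though their membranes touch water. That depresses broth titres and can eliminate recovery from agar, which fits your pattern. Repeat the pilot with adhesive PCR film sealing every well.

1. Remove the underdrains from 0.2 µm filter plates. Fill replicate broth and 0.5% agar wells with host at about 10^5 CFU/mL in medium containing 1 mM CaCl2, and record the volumes.
2. Bond the film to all the rims, leaving no gaps and sparing the membranes from pressure. This is the change that matters most. Phage entry needs no wicking, and aerobes can still amplify phages with the wells closed.
3. Stand each plate on its sample in a separate covered tray, with Parafilm around the joint. Allow 68 hours at 20 °C and 100 rpm.
4. Run a control plate first, over a known phage for your host at 10^6 PFU/mL. Calculate well titre ÷ reservoir titre. Host-free wells should approach one, and seeded wells should far exceed it.
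5. At each harvest, check volumes again. Enter negative wells that shrank as failed measurements and rerun them with a better seal.
6. Stir 100 µL of phage buffer into each agar well. Spin the enrichments through a new filter plate, underdrain attached, into a collection plate at 2,000 × g for 10 minutes, then assay for plaques.
7. Choose four sites that give plaques consistently and cover the habitats you care about. Avoid ranking by final titre, which reflects amplification as well as starting abundance.

Support for the cover effect is narrow, so it may not explain all your blanks. A loosely lidded duplicate of the control plate will show how much it matters for your host.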